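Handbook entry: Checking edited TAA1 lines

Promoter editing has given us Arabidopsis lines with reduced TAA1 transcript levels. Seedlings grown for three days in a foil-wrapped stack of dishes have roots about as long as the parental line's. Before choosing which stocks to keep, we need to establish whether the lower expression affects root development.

Normal lengths like these can arise because flat, dark plates mask mild auxin shortage, even in wei8 (taa1).

1. Resow beside wild type and wei8 to check sensitivity.
2. After inducing germination, keep plates vertical through three dark days and four in continuous light, because this combination brings out severe defects.
3. Score meristem degeneration and downward distance divided by root length, since length alone misses both damage and wandering.
4. Trust negatives only if wei8 is clearly abnormal, as evidence for the effect is limited. Otherwise, adjust orientation and lighting until the controls differ.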